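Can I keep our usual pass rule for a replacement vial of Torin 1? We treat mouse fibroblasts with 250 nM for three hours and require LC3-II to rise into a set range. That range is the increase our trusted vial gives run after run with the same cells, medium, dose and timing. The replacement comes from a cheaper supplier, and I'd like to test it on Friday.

Yes, keep it. Requiring a rise goes wrong where active inhibitor lowers LC3, as 40 µM temsirolimus does in RCC4 renal carcinoma cells at 9 hours. Your trusted vial reproducibly raises LC3-II under exactly the conditions you will use, so the direction for your assay is already settled. An equivalent replacement should do the same. Run it beside vehicle and the trusted vial on Friday, and pass it if LC3-II rises into your range and phospho-S6 is lost with total S6 unchanged.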